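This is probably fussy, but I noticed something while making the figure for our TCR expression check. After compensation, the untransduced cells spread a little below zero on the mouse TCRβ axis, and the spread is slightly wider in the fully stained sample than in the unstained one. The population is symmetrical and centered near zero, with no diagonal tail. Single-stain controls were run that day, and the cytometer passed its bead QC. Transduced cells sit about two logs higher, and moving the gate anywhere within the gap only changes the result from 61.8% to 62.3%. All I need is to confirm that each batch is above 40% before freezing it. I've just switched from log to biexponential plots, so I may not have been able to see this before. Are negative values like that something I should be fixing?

No, there's nothing to fix. Baseline subtraction and compensation leave cells with no real signal scattered on both sides of zero, and your log plots simply piled those events against the axis. The slightly wider spread in the fully stained sample is expected, because the other fluorophores add measurement noise that compensation can't remove. A symmetrical population centered near zero with no diagonal tail is what good compensation looks like.

Keep the biexponential display, with the same scaling across samples and enough room below zero to show the whole negative population. Put the gate in the gap, using stained untransduced cells as your reference, and apply it to every batch. At about 62% wherever you draw the line, this one is comfortably above 40%, so go ahead and freeze it.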